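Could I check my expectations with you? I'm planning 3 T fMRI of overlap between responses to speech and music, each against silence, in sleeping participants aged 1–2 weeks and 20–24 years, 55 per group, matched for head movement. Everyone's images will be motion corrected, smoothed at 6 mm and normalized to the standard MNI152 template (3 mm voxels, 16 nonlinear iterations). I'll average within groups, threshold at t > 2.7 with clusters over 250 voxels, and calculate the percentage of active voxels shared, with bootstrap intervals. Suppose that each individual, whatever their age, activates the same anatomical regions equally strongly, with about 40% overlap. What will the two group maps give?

The step I would look at hardest is normalization. MNI152 was built from adults, and registration to it assumes roughly adult shape and tissue contrast. A newborn brain has about a third of the adult volume and different proportions, and its largely unmyelinated white matter makes grey-white contrast roughly the reverse of an adult's. The algorithm can enlarge the outline, but may match the wrong internal features, and 16 nonlinear iterations won't fix that. Errors of several millimeters to a centimeter are plausible as a rough estimate, comparable to the spacing of the auditory regions you want to distinguish. Matching head movement does nothing to prevent this.

Speech and music share each baby's warp, so their overlap within that baby is largely preserved. Across babies, however, the responses land in different places. Averaging then lowers the peaks and mixes speech-only with music-only territory. Moderate scatter can inflate overlap, while severe scatter pushes shared regions below your height and cluster thresholds and can reduce it.

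Smoothing adds a second imbalance. Applied before normalization, 6 mm in a newborn corresponds to roughly 8–9 mm at adult scale, which further merges neighboring responses.

I would therefore expect the two maps to differ despite identical underlying organization. The adults should give a reasonably faithful map, although its overlap need not be exactly 40%, because group thresholding changes the extents. The newborn map will probably be more diffuse and displaced, with weaker peaks and a distorted overlap that could pass for development. The direction depends on how badly registration fails, and bootstrap intervals won't reveal the bias. Register the babies to a neonatal template using T2 images, scale smoothing and cluster size to brain size, and make your main comparison the overlap calculated within each individual in native space.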